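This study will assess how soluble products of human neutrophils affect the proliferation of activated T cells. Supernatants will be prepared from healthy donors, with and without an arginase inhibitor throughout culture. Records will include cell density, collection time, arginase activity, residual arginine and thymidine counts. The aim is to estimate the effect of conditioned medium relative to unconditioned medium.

Conditioning time will be the primary predictor. Counts will be divided by the matching donor's activated control and analyzed separately at 0.5, 24, 48 and 72 hours, by density and inhibitor status. Pooling harvests or regressing on arginase activity alone would mix opposing effects, since a small stimulatory factor appears in minutes and arginine depletion takes days. Without inhibitor, we expect ratios above one through 24 hours, even with abundant enzyme, and below one by 48 to 72 hours in denser cultures. Because prior evidence is sparse, we will estimate the crossover directly.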